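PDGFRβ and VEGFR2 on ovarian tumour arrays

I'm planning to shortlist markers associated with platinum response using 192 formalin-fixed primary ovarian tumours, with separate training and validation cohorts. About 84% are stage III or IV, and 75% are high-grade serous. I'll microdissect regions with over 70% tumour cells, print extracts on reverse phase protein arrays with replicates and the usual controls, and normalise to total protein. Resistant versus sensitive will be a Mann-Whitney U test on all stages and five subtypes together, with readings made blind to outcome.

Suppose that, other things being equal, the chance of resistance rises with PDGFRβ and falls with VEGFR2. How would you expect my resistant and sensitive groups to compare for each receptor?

A reverse phase array measures each receptor relative to total protein, and Mann-Whitney asks whether one group's values tend to rank higher. Pooling could distort those ranks if stage or subtype tracked both receptor level and resistance. However, three quarters of your tumours share a subtype and 84% are advanced, so much of the comparison is between similar cases. The remainder would need strong opposing differences to reverse a real association, and nothing here suggests that.

Expect higher PDGFRβ and lower VEGFR2 in the resistant group than in the sensitive group. The distributions will probably overlap, with significance depending on the effect sizes and the number of resistant cases in each cohort.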